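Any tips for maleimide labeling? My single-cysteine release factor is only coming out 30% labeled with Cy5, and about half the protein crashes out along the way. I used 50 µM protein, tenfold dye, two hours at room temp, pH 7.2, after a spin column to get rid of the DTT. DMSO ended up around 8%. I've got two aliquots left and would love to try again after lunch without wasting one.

My best bet is that the dye is precipitating your protein. Ordinary Cy5 is hydrophobic, and 500 µM with 8% DMSO is harsh. Labeled protein may crash preferentially, which would also explain the 30%.

1. Switch to sulfo-Cy5 maleimide if you can, and dissolve it fresh in dry DMSO.
2. Reduce one aliquot with 5 mM DTT for 30 minutes, then desalt twice, since leftover DTT consumes maleimide. Label immediately.
3. Use about 20 µM protein, threefold dye and under 2% DMSO. Keep pH 7.2, with 200 to 300 mM salt and 10% glycerol.
4. Before committing the aliquot, run three 10 µL tests: 30 minutes at room temperature, two hours on ice, and a DMSO-only control. Keep the rest reduced on ice, and desalt it just before use.
5. Quench with DTT, spin hard, and compare supernatants and pellets on a gel, scanning Cy5 before staining. Scale up the winner.

A fluorescent pellet with a clear control implicates the dye. If the control also crashes, suspect the buffer or temperature and work in thiol-free storage buffer on ice. Soluble but poorly labeled protein suggests dead dye or an inaccessible cysteine, so try a new vial, then overnight at 4 °C.

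If you only have ordinary Cy5, add it in three small portions. Save the second aliquot until a test works.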